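Cdh5-Cre mice are meant to switch genes on or off in the lining of blood vessels. In sensory ganglia, however, one such line also acts in neurons, probably because its promoter is briefly active in the embryo. Anyone measuring vessels there by this line's reporter fluorescence alone measures neurons too.

The antibody ACSA-2 is used to sort astrocytes from brain. Collecting everything it stains also brings in neuronal and vascular RNA, possibly because astrocyte membrane sticks to other material. The mechanisms differ, but both errors come from accepting a label as an identification.

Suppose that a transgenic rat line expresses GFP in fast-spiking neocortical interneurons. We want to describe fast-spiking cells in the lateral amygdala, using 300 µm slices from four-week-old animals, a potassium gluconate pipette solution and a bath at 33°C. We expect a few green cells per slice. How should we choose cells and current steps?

Here too a label would supply the identity, in tissue where it may pick out something else. The amygdala is to this reporter what the ganglion is to Cdh5-Cre, and another cell type's properties could be published as those of fast-spiking cells.

For this rat that is only a suspicion, but sparse labeling can mean different cells. The mouse line G42, fast-spiking in neocortex, marks adapting cells of about 450 MΩ in piriform cortex.

First compare the green cells' density and position with parvalbumin staining. Begin with 5–10 pA steps, then scale them to the measured resistance. Record green neocortical cells in the same slices, along with independently identified local parvalbumin cells. If the green amygdala cells cluster apart from those local cells, do not use them to represent the class.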